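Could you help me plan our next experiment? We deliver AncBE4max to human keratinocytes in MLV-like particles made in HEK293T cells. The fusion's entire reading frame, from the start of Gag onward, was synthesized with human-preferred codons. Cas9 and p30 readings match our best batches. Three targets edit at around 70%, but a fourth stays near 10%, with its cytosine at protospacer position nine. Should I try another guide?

Yes, try another guide. Poor editor supply is a concern when the fusion retains native viral Gag codons, which can hold back production of the whole protein. Your Gag is already humanized, so that cause is absent.

Position nine lies outside this editor's best window, roughly positions four to eight. Look for guides with a suitable PAM that place your cytosine near five or six, and check for bystander cytosines. Package them with your existing fusion, include a successful guide as a control, and sequence replicate cultures treated at matched doses.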